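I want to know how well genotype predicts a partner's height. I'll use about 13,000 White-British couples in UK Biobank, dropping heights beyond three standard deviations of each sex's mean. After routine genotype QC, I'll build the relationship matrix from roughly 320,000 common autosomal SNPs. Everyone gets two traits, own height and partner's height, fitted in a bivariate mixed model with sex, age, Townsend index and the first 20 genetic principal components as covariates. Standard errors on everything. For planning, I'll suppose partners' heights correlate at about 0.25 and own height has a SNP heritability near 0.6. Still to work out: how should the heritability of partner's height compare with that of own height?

It should be much smaller. If genotype predicts partner's height through own height, the expected heritability is 0.25² × 0.6, or about 0.04, with a standard error of roughly 0.01 to 0.02.

Could shared ancestry, birthplace, age or class inflate that? To rival the expected signal, leftover structure would have to track the SNPs and explain several percent of height variance. Within White-British couples, after adjusting for age, deprivation and 20 principal components, that is implausibly large. A small residue could nudge the estimate upwards, but would barely narrow the gap to 0.6.

The expectation holds, so I'll plan on about 0.04, roughly one-sixteenth of the heritability of own height.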